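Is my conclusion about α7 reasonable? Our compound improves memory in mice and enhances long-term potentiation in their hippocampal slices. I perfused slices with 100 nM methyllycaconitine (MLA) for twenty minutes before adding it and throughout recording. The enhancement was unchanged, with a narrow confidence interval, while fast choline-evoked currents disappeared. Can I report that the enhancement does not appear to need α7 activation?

Yes. A negative MLA result becomes doubtful after systemic dosing, when poor brain entry may leave most receptors unblocked. That calls for a blocker with high measured brain occupancy, such as NS-6740. You put MLA in the bath, where no blood-brain barrier stands in its way. Its performance varies among labs, so blockade is always worth checking, and your vanished choline currents provide that check. Report the enhancement with and without MLA, give the interval for the difference, and state your conclusion for the slices.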